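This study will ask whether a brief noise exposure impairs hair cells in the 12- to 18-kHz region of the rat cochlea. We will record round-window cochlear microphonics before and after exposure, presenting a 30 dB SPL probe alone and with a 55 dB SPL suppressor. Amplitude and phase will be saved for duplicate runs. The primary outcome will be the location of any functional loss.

Suppressors will span 12 to 18 kHz, with each probe set to the suppressor frequency divided by 2.1. We will analyze the residual, the vector difference between probe responses without and with suppression. In chinchillas, closely spaced tones leave small residuals, and residuals reflect the suppressor's place. Because rats may differ, we will pilot close and wide spacing in three healthy ears, switching only if close spacing alone reliably clears noise by more than 6 dB. If neither does, we will improve the recording. Losses will be plotted against suppressor frequency and provisionally assigned to that place.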